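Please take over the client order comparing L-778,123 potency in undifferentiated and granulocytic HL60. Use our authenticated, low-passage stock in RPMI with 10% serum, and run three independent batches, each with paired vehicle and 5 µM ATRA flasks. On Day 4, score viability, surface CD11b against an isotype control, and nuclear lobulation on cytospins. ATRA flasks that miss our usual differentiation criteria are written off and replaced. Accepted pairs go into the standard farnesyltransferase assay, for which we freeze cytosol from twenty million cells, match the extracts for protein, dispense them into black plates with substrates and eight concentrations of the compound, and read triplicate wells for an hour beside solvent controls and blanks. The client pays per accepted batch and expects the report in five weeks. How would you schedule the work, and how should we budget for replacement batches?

Culture should fit easily. Twenty million cells plus staining samples means 30 to 40 mL per arm, with extra for ATRA as growth slows, and each attempt takes about a week. Lobulation may be incomplete on Day 4, but even if one pair in four fails, which is my guess, three acceptances take four attempts on average, and five attempts suffice about nine times in ten. Residual ATRA hardly concerns me after washing and dilution.

I am less comfortable with what reaches the plate. Twenty million HL60 cells might yield 0.5 to 1 mg of cytosolic protein, probably less after differentiation. Eight concentrations, controls and blanks in triplicate take thirty wells, leaving about 25 µg each. If farnesyltransferase is one ten-thousandth of that protein and turns over once or twice a minute, I get a few picomoles of product in an hour. That is too little enzyme to distort the IC50 much by binding up inhibitor. However, black plates imply a fluorescent peptide, typically a hundred picomoles or more per well, so I would be following a few percent conversion against substrate and cytosol fluorescence.

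I could be off tenfold, but the risk is that perfectly differentiated batches give slopes too shallow to fit. Matching protein would not help, and every replacement would fail the same way.

In week one, while the stock expands, I will test frozen cytosol from a pilot pair at the intended loading, comparing solvent with saturating L-778,123. If the slope difference in either extract is under about ten times the well-to-well standard deviation, I will move to tritiated farnesyl transfer with filter capture, agreeing the method and price with the client first. The three batches will start on separate days in week two and be assayed in week three, leaving week four for replacements and week five for the report. I will budget for the pilot and five pairs, priced across three accepted batches.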